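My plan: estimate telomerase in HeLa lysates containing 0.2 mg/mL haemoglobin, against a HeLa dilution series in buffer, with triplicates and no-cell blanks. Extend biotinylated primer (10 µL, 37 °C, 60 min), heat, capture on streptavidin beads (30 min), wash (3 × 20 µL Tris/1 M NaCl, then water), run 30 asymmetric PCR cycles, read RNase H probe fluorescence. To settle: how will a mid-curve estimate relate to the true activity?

A mid-curve estimate should be close to the true activity, expressed in HeLa cell equivalents, within the ordinary scatter of the triplicates. No haemoglobin correction should be needed.

The obvious way to get an underestimate would be for haemoglobin to follow the beads into the PCR and inhibit the polymerase, since the buffer standards would not share that handicap. But 0.2 mg/mL is only about 3 µM, or at most 2 µg in the 10 µL extension. The products stay on the beads through biotin while soluble protein is washed away. If roughly 2 µL remains at each exchange, three salt washes and a water wash give a dilution on the order of ten-thousandfold. Even if 1% of the heated haemoglobin stuck to the beads, only about 20 ng would enter the PCR, well below the roughly microgram amounts at which inhibition becomes a concern.

Haemoglobin is present during extension, but this is a small protein load, roughly a seven-hundredth of its concentration in whole blood, and there is no good reason to expect appreciable loss of telomerase activity or biotin capture. It is gone before the fluorescence reading, so it cannot absorb the probe's light.

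Samples and standards thus enter amplification in essentially the same condition, and the middle of the curve is clear of both background and plateau. I will subtract the no-cell blanks, interpolate directly from the buffer series and report the triplicate mean and spread.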